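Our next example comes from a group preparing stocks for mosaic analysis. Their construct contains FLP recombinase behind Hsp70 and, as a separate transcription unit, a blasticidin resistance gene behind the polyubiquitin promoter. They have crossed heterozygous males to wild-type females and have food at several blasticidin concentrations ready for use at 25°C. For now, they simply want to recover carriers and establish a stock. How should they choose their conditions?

Notice which gene each promoter drives. Hsp70 controls the recombinase here, while resistance comes from polyubiquitin, which is active without induction.

That matters because a resistance gene placed behind Hsp70 can be too weakly expressed at 25°C. With hph, or with blasticidin resistance at some insertion sites, carriers can then die alongside their siblings unless you shock them repeatedly at 37°C. This group's marker does not depend on that induction. Warming the vials would switch on FLP, which they have no reason to do yet.

So they should run an ordinary dose series at 25°C. They put the cross and non-carriers of the same background on each concentration and on vehicle, using four vials apiece, and count adults through day 21. They divide the yield on drug by the yield on vehicle, then pick the lowest concentration that leaves no non-carriers and about half the offspring of the cross. Why half? Because a heterozygous father passes the construct to half his progeny. Once PCR confirms the survivors, they can establish their stock.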